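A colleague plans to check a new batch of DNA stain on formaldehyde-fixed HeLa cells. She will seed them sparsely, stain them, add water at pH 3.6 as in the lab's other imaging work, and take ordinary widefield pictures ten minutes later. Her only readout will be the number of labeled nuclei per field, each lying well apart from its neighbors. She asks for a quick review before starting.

A hasty size estimate from these pictures would come out too small, because abrupt exposure to acidified water takes about 40% off the volume of fixed human nuclei. For geometry or single-molecule imaging, she should seal the cells in fresh glucose oxidase buffer and let it acidify for three to five hours, which distorts them much less.

However, she is only counting well-separated nuclei in ordinary images. A smaller nucleus still counts as one, so the wait would not improve her answer. She should add the acid directly, as planned.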